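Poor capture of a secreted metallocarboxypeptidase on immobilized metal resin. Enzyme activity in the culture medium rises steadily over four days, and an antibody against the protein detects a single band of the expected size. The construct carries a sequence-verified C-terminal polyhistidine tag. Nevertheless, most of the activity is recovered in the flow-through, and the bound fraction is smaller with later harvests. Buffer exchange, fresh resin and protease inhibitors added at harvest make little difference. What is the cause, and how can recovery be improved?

The enzyme is most likely removing its own C-terminal tag during culture. Losing a few histidines prevents binding without visibly shifting the band, and inhibitors at harvest come too late. Confirm by anti-His blot or intact mass of the flow-through enzyme. An intact tag would instead suggest it is buried and needs a longer linker.

1. For active enzyme, try moving the tag to the N-terminus, after the signal peptide. If there is a propeptide, place the tag after it or purify before activation.
2. If activity is unnecessary, protect the tag with an active-site mutation, such as the pocket-blocking T371W in ACE2.
3. To keep this construct, harvest earlier and try a reversible inhibitor during culture, such as benzylsuccinate for an A-type enzyme. For ACE2 in insect cells, 1 mM EDTA at infection protects the tag but sharply lowers yield, so pilot it for other systems. Use EDTA-resistant resin and restore zinc afterward.
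4. Rescue the existing flow-through by ion exchange and size exclusion, or by potato carboxypeptidase inhibitor affinity for an A/B-type enzyme.

Otherwise avoid EDTA, which strips both enzyme and ordinary resin.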